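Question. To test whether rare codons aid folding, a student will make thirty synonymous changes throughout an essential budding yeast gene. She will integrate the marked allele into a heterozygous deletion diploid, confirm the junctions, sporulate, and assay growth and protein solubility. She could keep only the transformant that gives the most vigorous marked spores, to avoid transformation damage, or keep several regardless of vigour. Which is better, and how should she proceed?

Model answer. The first option chooses strains by the very trait being measured, after a construction in which the starting sequence remains available. When many separate alterations are introduced alongside an intact original, some can be undone, probably by recombination or repair. Choosing for health then favours whichever isolates have lost the harmful ones.

The intact original here is the diploid's second chromosome. If recoding impairs folding, the most vigorous spores may be those that have recovered critical rare codons. She would wrongly decide that codon choice is irrelevant, having discarded the evidence.

She should keep several transformants. Replacement of the deletion marker and correct junctions locate the integration, but leave open how many changes came with it. She must sequence the entire gene from each final haploid and check all thirty positions before interpreting normal growth. For transformants whose marked spores die, she should sequence the integrated allele in the diploid. If certain codons repeatedly revert, she should introduce the complete allele with its native promoter on a centromeric plasmid, recover deletion haploids, and verify it again. Since copy number varies, the wild-type control belongs on that vector too.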